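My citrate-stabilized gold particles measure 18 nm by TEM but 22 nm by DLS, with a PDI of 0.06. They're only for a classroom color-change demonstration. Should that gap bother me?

No, that gap is normal for citrate gold, and your particles are well suited to the demonstration. TEM measures the gold core, while DLS includes the citrate, ions and water moving with it and gives extra weight to larger particles. A PDI of 0.06 indicates a narrow distribution with little aggregation.

As long as the sol is still ruby red, go ahead. I'd set out three tubes with about 2 mL in each:

- Add 0.5 mL of deionized water to the first as your red reference.
- Add 0.5 mL of 1 M table salt (about 6 g per 100 mL) to the second. It should turn purple or blue within a minute, because salt screens the charges that keep the particles apart.
- Add 0.5 mL of sugar solution to the third. It stays red, showing that ions cause the change.

Rehearse once, adding more salt if the change is slow, and show the tubes against white paper. Aggregation is effectively irreversible, so bring fresh portions for each class. Keep the stock in a clean, capped bottle in the fridge, and don't let it freeze or dilute it with tap water, since either can turn it blue early.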